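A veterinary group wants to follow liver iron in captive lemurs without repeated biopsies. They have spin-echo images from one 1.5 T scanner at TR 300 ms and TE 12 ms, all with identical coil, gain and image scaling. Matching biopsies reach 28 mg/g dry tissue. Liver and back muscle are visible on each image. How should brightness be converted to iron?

Both liver signal S and muscle signal M equal tissue signal times scanner scale. Let g, l and m be small, independent fractional scatters from scale, liver and muscle. At a given iron level:

Relative variance of S ≈ l² + g².

Relative variance of S/M ≈ l² + m².

Division therefore helps only when g exceeds m. Fixed settings make g small, while short TR may enlarge m. So fit the empirical relation ln(iron) = a + b × S to plain mean liver signal. Lemurs need their own validation, so compare both measures' prediction errors on withheld animals.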